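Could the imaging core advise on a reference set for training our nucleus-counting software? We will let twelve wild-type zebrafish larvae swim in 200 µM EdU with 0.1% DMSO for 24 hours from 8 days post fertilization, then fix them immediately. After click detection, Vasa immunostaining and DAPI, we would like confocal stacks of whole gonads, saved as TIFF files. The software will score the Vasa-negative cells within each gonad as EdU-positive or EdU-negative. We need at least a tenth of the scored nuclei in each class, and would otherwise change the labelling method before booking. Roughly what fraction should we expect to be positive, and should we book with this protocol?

The label first has to get from the water to a small, deep organ. By 8 days, larvae are swallowing and ventilating, and 200 µM EdU for a full day gives ample opportunity for uptake. The low DMSO concentration is not a serious objection, because EdU is small and soluble at this dose. Prolonged exposure can slow cycling, but a cell that has already incorporated it still scores positive.

The fraction then depends on how many somatic gonadal cells pass through S phase during the exposure. At this age the gonad is growing, with somatic cells multiplying around the germ cells. A short pulse might mark only a small minority, but 24 hours accumulates successive entrants and their daughters. If most cells cycle every one to two days, roughly half or somewhat more should label. Exceeding 90% would require almost no resting or slowly cycling cells, which is unlikely in a differentiating tissue. Falling below 10% would require near arrest. Underfeeding could push in that direction, since the yolk is exhausted, but normally reared larvae should be well clear of it.

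Immediate fixation leaves no chase in which to dilute the label, and incorporated EdU stays in DNA through the washes. Click reagents penetrate permeabilised tissue more readily than antibodies, so a preparation that stains well for Vasa should also reveal EdU. Vasa is detected by antibody, making copper damage to fluorescent proteins irrelevant.

At scoring, brightly labelled gut nuclei nearby could inflate the count, but confocal sections allow them to be excluded from the gonad outline. TIFF preserves the intensities, and twelve larvae should supply hundreds of nuclei or more in each class.

Expect roughly 60% of the Vasa-negative gonadal nuclei to be EdU-positive, with a plausible range of 35% to 80%. That figure is an estimate from growth kinetics, but I am fairly confident that both classes will exceed one tenth. Book with the protocol as written.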